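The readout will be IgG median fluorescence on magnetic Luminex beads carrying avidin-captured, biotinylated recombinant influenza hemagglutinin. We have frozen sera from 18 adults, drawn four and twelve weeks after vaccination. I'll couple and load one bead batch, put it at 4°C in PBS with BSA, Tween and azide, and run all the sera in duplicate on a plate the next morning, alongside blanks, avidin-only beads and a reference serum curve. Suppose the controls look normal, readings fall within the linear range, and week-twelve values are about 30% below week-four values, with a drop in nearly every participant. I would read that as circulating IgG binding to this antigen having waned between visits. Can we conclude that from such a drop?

A fall in fluorescence indicates a fall in bound IgG provided that both visits' sera meet equivalent beads and the signal still responds to antibody concentration.

The first question is whether the beads remain equivalent, since the antigen is captured noncovalently and stored overnight. Avidin–biotin dissociation is very slow at 4°C, and BSA, Tween and azide do not disrupt it. Some hemagglutinin could change conformation, but every serum meets the same batch at the same age, so this would not single out week twelve. With only one antigen, there is no exchange between antigens to consider, and appreciable transfer to the avidin-only beads would show in that control.

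The sera could differ in other ways. Ordinary serum biotin cannot appreciably displace antigen that is already bound during a short incubation. Antibodies against avidin or the bead surface are covered by the normal avidin-only readings. The week-four samples have been frozen eight weeks longer, but IgG is stable when frozen, and any loss would shrink the observed drop. Competition from early IgM would likewise suppress week four more than week twelve.

That leaves the measurement itself. A single plate removes between-run variation, and readings within the linear range address saturation. Reading order is unlikely to matter much, because washed antibody complexes are stable over a plate read. Random pipetting error would be visible in the duplicates and would not lower nearly every pair. If rises and falls were equally likely, even 16 or more falls among 18 would occur less than once in a thousand trials.

Finally, fluorescence reflects both the amount and the affinity of antibody, so a 30% lower signal need not mean exactly 30% fewer molecules or a matching loss of protection. The proposed claim, however, concerns only IgG binding to this antigen, which is what the assay measures. A decline over this interval also fits the contraction of short-lived antibody-secreting cells and an IgG half-life of about three weeks, with longer-lived plasma cells sustaining part of the response.

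Given the stated results, the conclusion holds: circulating IgG binding to this hemagglutinin waned between weeks four and twelve.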